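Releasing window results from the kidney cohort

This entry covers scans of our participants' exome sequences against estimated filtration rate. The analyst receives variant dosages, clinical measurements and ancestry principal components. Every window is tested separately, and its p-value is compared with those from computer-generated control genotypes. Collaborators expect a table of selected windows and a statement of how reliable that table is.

1. Use sequential regression knockoffs. With marginal p-values, hidden Markov model knockoffs can exceed the false discovery target even at 50 states, whether variants are rare or common.
2. Cluster tightly linked variants, because their effects cannot be reliably distinguished.
3. Regress successive dosages on correlated neighbors outside the cluster and their existing knockoffs, adding permuted residuals to the fits. Produce five sets jointly for stability.
4. Score all versions identically as −log10(p), including ancestry components, because stratification otherwise remains.
5. Subtract the median of each window's other scores from its best. Among margins reaching t, count real wins R and knockoff wins K. Release real winners at the smallest t with (1 + K)/(5 × max(1, R)) ≤ q, the target rate. Knockoff wins estimate the errors.
6. Always validate generator and score together, since calibration depends on both. Run hundreds of realistic simulated traits on cohort genotypes and average the fraction of selections lacking causal variants, counting empty runs as zero. Permuted traits cannot reveal leakage from causal neighbors.
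7. Quote q times the list length only after validation passes, because it may otherwise understate errors.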